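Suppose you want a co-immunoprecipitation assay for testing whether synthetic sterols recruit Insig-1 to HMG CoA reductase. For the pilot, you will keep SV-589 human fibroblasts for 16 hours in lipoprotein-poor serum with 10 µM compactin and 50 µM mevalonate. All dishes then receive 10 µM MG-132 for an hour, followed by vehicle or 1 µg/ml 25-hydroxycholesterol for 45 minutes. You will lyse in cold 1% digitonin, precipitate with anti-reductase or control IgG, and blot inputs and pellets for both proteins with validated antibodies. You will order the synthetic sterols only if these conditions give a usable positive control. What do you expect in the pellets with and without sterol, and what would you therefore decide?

Sixteen hours in lipoprotein-poor serum with compactin should leave these fibroblasts with abundant reductase and little regulatory sterol. Adding 25-hydroxycholesterol should promote Insig binding to the reductase membrane domain, so the straightforward expectation is more Insig-1 in the pellet after sterol treatment.

Were a properly run pilot to show no such band, my first suspect would be a shortage of Insig-1. The protein turns over rapidly in sterol-depleted cells, and this experiment relies on the endogenous supply. There could be plenty of precipitated reductase with almost no partner available.

However, depletion also activates SREBP, which drives Insig-1 transcription, so the cells should be making the protein quickly. MG-132 protects it for an hour before sterol arrives and for another 45 minutes afterwards. A rapidly synthesized, short-lived protein should accumulate appreciably in that time. The protocol therefore already addresses my main worry, and I see no need for overexpression.

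Sterol could trigger destruction of the reductase itself, but the same proteasome block should preserve it. Some ubiquitinated reductase might still leave the membrane, although 50 µM mevalonate supplies little of the nonsterol isoprenoid that promotes extraction. That low dose should also make too little sterol to raise the vehicle signal much. Compactin occupies the catalytic domain and should not prevent the response to added oxysterol. Scap will compete for Insig-1, but is unlikely to take it all with reductase so strongly induced. Cold digitonin is gentle enough that I expect the complex to survive.

My forecast is similar amounts of reductase in both specific pellets, perhaps with a ubiquitinated smear after sterol. Insig-1 should be faint or absent with vehicle and clearly stronger with 25-hydroxycholesterol, while the IgG pellets should contain essentially neither protein. I would run the pilot unchanged and order the synthetic sterols on seeing that pattern, checking that Insig-1 per unit of precipitated reductase rises more than its input does. I am reasonably confident that it will.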